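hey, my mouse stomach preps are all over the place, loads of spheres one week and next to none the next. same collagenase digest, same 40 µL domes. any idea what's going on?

My first guess is variable Wnt or R-spondin activity, especially if you use conditioned medium. In order, I'd check:

1. The medium may be fading. See whether bad weeks match older bottles or particular batches, then freeze aliquots of one good batch and use each within a week.
2. The same digest time can give different results. Mince consistently, check every ten minutes and stop at intact glands. Add 10 µM Y-27632 for two days.
3. Equal domes can hold very different inputs. Count about 200 glands per dome, and keep the region consistent, since antrum and corpus grow differently.

Plate an established gastric line alongside your next prep. If both struggle, suspect medium or gel. If only the prep does, it's the isolation, and cold 10 mM EDTA is worth trying instead.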